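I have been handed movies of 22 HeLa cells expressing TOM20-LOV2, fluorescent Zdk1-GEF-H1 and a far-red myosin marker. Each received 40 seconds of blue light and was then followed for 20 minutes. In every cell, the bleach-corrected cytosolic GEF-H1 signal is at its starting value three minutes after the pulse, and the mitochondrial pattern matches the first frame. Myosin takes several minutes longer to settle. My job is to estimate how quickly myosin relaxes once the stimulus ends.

I first need to know whether the stimulus really ended when the light did. This anchor can aggregate, and GEF-H1 can then remain in the cytosol long after LOV2 has reverted. If I had a long exposure with no record of the cargo afterward, or traces that stalled above baseline, slow myosin relaxation might just reflect continued stimulation.

Here the cargo channel answers that question. Every cell is back at baseline by three minutes, with its mitochondrial pattern restored, at the very exposure I am analyzing. Recapture worked, as it can after a brief pulse. I have no reason to ask for a different anchor or to drop any cells on that account.

I will do the ordinary analysis on all 22. I will normalize each myosin trace to its prepulse level and fit the decline from three minutes onward to M(t) = C + B exp(−t/τ), leaving all three parameters free. After checking residuals, I will report the median and spread of τ. I can attribute the lag to events downstream of GEF-H1 recapture.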